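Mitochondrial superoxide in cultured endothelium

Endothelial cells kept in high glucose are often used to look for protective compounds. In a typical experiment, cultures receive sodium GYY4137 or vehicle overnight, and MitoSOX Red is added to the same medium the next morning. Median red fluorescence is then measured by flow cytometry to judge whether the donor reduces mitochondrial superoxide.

Wash away the donor before loading the probe, and stain all cultures briefly in identical donor-free medium. GYY4137 can quench MitoSOX, so dim cells could be mistaken for protected ones. The limited evidence comes from worm plates, and both the interference and the washout need testing in culture. Incubate the reagents without cells, supply superoxide with xanthine and xanthine oxidase, and calculate (dye with donor − donor alone) / (dye with vehicle − vehicle alone). A ratio reproducibly below one means that readings from shared medium cannot be trusted.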